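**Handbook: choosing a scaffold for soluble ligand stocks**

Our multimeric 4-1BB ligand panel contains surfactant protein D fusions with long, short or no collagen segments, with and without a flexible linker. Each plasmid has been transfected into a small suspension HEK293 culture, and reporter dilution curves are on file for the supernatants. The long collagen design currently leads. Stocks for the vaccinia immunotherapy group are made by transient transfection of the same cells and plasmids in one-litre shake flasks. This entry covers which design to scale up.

Most people would take the plasmid that gave the most active supernatant and scale it up, and that is the right choice here.

Extra caution is needed when a plasmid screen in poxvirus-infected cells is used to choose an insert for a recombinant virus. A collagen-containing winner can be poorly expressed from the viral genome, so a collagen-free linker version is built beside it and the viruses' output decides. Our stocks come from plasmid transfection at both scales. No viral genome carries the gene, whichever group receives the protein.

1. **Check that the small cultures were comparable.** Cell density, DNA dose and harvest day should match, because handling differences can resemble design differences.
2. **Score each curve by the dilution factor giving a fixed, unsaturated signal.** Undiluted samples may saturate the reporter and hide a real lead.
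3. **Confirm the order in an independent transfection.** Use fresh DNA, since a poor preparation can depress a good construct.
4. **Examine the medium by reducing immunoblot against a shared tag.** This checks that the protein is intact and helps distinguish high yield from high activity per unit protein.
5. **Advance the reproducible leader alone.** Its collagen content is no reason to demote it, as it has already performed well in the production system. Sequence the large plasmid preparation to exclude a mix-up.
6. **Scale DNA and reagent in proportion to culture volume.** Keep the cell density constant and use the shaking speed recommended for the flask, because poor aeration lowers yield.
7. **Titrate the harvest against retained small-scale medium.** This catches ordinary scale-up losses. If activity has dropped, look first at viability and transfection efficiency.
8. **Freeze aliquots labelled with their measured activity.** Users can then dose consistently across batches without repeated thawing.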